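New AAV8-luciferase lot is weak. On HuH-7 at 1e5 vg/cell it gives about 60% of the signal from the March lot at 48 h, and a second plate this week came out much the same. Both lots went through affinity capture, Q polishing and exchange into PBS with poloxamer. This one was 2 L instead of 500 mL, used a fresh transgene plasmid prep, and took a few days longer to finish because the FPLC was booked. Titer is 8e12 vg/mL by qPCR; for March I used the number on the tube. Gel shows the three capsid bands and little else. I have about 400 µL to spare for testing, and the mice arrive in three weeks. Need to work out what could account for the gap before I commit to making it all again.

My best bet is that the two titers aren't comparable. A 1.7-fold difference is common between qPCR runs, especially with different standards or primers, and would explain the whole gap. I wouldn't remake it yet.

Titer both lots together after DNase treatment, using luciferase primers and ddPCR if available. Then repeat the transduction at three doses, such as 1e4, 3e4 and 1e5 vg/cell, in triplicate using the new numbers. In 96-well plates, all this should take under 50 µL. If the curves overlap, just dose from the new titers.

If the gap remains, check the fresh plasmid by whole-plasmid sequencing and a SmaI digest for ITR loss, and compare packaged genomes on an alkaline gel. A cassette mutation or substantial truncation would justify remaking from a verified clone. Send the plasmid now to save time.

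Next comes the hold, which could reduce potency if the vector sat in acidic eluate or high-pH Q buffer. Check your notes, and neutralize promptly next time. Poorer empty removal at 2 L is also possible, and would show as stronger capsid bands at equal vg. Repolishing can fix that. If you repolish, use 10 mM MgCl2 in both running buffers and exclude any peak after the main full one. It can hold full capsids with an exposed VP1 N-terminus, which may be less potent and largely merge with the main peak without magnesium. They would explain only a small part of your gap at most.

If the genomes are intact, a lot at 60% is usually fine for a reporter study, provided you use it throughout. HuH-7 only loosely predicts AAV8 performance in mice, so pilot a few animals if matching March matters.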